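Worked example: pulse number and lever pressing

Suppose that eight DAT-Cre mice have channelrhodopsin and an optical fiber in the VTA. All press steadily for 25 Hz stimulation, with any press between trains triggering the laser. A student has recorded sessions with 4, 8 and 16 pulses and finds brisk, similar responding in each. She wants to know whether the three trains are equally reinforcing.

Similar rates cannot settle this, because the mice may already be pressing at their physical limit. The student should retest with a 1 s pause in reward availability, timed from the end of the last pulse. Strong trains can carry responding across this pause, while weak ones lose their hold.

She should omit cues and devote each session to one train, running pauses of 0, 1, 3, 10 and 0 s for ten minutes apiece. Recovery at the end argues against fatigue. The test is the repeated-measures interaction between pulse number and pause, using square-rooted press counts from the final five minutes. Trains earned is less sensitive because the schedule caps it.

The 1 s value has narrow support, and findings vary among laboratories, so she must tune it until the trains diverge. Mice may largely quit at 3 s, although rats can learn to work through 20 s intervals. Random ratios of 5–10 also deserve a pilot. They can distinguish 20 from 50 Hz in rats, but their value for comparing durations is uncertain, and steep ratios can extinguish pressing.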